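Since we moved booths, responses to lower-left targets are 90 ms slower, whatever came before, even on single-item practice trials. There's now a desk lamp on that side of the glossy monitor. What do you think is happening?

The lamp is most likely reflecting off the glossy screen and washing out contrast in the lower left. A cost that is tied to one location, ignores trial history and appears without distractors points to the target being harder to see.

Sit at the participant's eye height with the screen dark and look for a reflection. Then run about 200 single-item trials across your positions, alternating short blocks with the lamp on and off. That should be enough to see whether a 90 ms cost comes and goes.

- If the cost goes with the lamp off and you can see a reflection, move the lamp behind the monitor and bounce it off the wall.
- If it goes but there's no reflection, the bulb is probably shining into people's eyes. Shade it or move it out of view.
- If it stays, check the viewing geometry, since LCD contrast can fall off with angle. Restore the old height, tilt and distance, and make sure nothing blocks that corner.
- If it survives that too, swap the monitor to test for an uneven panel.

Once it's fixed, tape the lamp, monitor and chair positions, and note the date. For the data already collected, include target location and its interaction with booth in the model, and check that your conclusions hold without lower-left targets. For sequential analyses, drop the following trials in that check too, since a faint target may prime differently.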